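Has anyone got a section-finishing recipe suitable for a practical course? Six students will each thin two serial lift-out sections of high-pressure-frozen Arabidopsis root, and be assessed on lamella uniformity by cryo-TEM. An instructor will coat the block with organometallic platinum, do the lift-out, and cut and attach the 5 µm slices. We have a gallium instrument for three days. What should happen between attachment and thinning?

The classic worry with beginners is dropping the sample during transfer, but your instructor is handling that part.

Less obvious is that the quality of a milled face can depend on the condition of the surface upstream of it. When ions come in through an unmasked surface, they probably reproduce its imperfections as tracks down the face. A protective film added afterwards is then patchy from the outset.

The slices you hand over will have unmasked tops, because the block's coating doesn't extend to new cuts. If students simply polish the fronts and coat them, even the patient ones using tiny currents can get curtains. You would be marking them down for a fault in the recipe.

Put three operations on the handout, and insist on their order. Students should cap the tops with about 20 seconds of organometallic platinum, holding the grid perpendicular to the injector. They should then polish each leading face through the cap at 30 kV and 1 nA, with the grid perpendicular to the beam. Finally, they should coat the polished faces for about 60 seconds at roughly 10°.

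Labs don't all find the same improvement, so rehearse on your own instrument and look for continuous platinum and few curtains by cryo-TEM. Use that rehearsal to set deposition times that leave the cap intact after polishing and a thin front layer after thinning.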